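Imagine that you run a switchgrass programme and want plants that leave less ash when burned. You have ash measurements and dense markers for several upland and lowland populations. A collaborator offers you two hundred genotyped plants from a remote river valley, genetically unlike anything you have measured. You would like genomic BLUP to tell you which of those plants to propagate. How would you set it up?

Give the model one fixed effect, the intercept. Clean the field-design effects out of your ash values, keep the genetic gaps between populations, and put old and new plants in the same relationship matrix.

Many of you will want to correct for ancestry, because you learned that for association testing, where it guards against false associations. Here it can scramble the order within the valley population. In switchgrass this structured, a fixed population label usually shaves about 0.05 from the correlation between prediction and measurement. Principal components tend to do very little, but once in a while they remove as much as 0.4.

Would random cross-validation warn you? No, because each test plant still has its own population in the training set. Your valley plants have no such company.

Now, results aren't uniform across labs, so try this on your own material. Hide one whole population, predict it all three ways, score within it, and work through the rest. If ancestry terms don't win consistently, leave them out and propagate the plants with the lowest predicted ash.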